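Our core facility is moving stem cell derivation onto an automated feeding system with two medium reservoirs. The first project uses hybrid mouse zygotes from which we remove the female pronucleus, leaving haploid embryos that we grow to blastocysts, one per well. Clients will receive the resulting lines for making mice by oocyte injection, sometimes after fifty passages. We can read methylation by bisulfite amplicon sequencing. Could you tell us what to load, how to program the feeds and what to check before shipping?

Program a one-way change from serum to serum-free medium, with identical inhibitors in both reservoirs. Neither base medium works for the whole run. Without serum at the start, outgrowths fail to passage. With serum left in, the paternal H19 and IG differentially methylated regions (DMRs) slowly lose methylation and birth rates fall, although early checks look fine.

1. Supplement both reservoirs with 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. The Src inhibitor replaces the usual MEK inhibitor. Include it from the first feed, as serum/LIF alone gives fewer lines.
2. Base reservoir A on DMEM with 15% fetal bovine serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. Base reservoir B on 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.
4. Remove each zona and plate the blastocyst on fibroblast feeders in A. Use feeders at all later stages too.
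5. After a well's first or second passage, assign it to B and lock out A. This setting matters most, so track it for each line individually.
6. Sort for haploid cells regularly, returning them to B.
7. Sequence both DMRs early, late and before shipping. Global methylation is no substitute. Add Rasgrf1 if a client needs it, since it may be lost independently.
8. Retest any edited or single-cell clone, and release those highly methylated at both DMRs. Replace depleted lines, because changing medium does not bring imprints back. Do not discard a line merely for its age.
9. Ask clients to continue with B and to use caesarean delivery, which reveals growth-retarded pups.

Support for this schedule comes from a few mouse lines followed to roughly passage 60. Validate your automated version by comparing early and late DMR reads on your first lines.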